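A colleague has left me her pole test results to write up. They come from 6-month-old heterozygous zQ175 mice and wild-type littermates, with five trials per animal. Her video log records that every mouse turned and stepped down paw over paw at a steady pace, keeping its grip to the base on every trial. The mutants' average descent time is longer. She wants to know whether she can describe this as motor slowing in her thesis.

A pole time is produced by whatever gets the mouse to the bottom, whether that is stepping, sliding or dropping. Loss of control may therefore save seconds, which is one possible reason why BACHD mice at 2 to 12 months and young N171-82Q mice can finish early despite performing poorly on the rotarod. I would worry if these averages mixed climbs with slides, or if short times came with extra errors.

Her log settles that question. Every descent was stepped and controlled, so I am comparing the same behavior in both groups and have no trials to remove. Longer times are also what I would predict for this model at this age on the pole.

I will calculate one mean per mouse, run the usual two-sided comparison, and give the genotype difference with its confidence interval. If that supports a difference, she can call it motor slowing. I will add a sentence saying that pole findings are not uniform across laboratories, and that anyone using another rod or age should verify the direction there.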